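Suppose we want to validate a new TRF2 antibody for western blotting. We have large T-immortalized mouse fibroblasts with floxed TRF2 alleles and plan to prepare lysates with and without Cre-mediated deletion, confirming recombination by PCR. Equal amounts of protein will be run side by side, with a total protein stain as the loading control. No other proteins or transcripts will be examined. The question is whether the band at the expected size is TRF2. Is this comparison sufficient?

Start with what produces a band. After local background is subtracted, and within the detector's linear range, its intensity is the sum of antibody bound to TRF2 and antibody bound to anything else migrating at that position. Dividing by total protein in the lane corrects for loading.

Call the specific contribution S and the cross-reacting contribution N. The undeleted sample gives S + N. If a fraction f of the TRF2 protein remains after deletion, and N is about the same, the deleted sample gives fS + N. Their ratio is therefore R = (fS + N)/(S + N). For a specific band, N is negligible and R falls toward zero as the protein is lost. For an unrelated band, S is zero and R stays near one.

Deletion also changes the cells. Large T mouse fibroblasts that lose TRF2 induce Cdkn1a and the p53 target set and stop proliferating. This matters when a prediction or control assumes that p53 is off, and in that case Cdkn1a, Mdm2 and Gdf15 should be compared with undamaged controls. Here the only question is whether a band disappears with its protein. No step in the derivation assumes inactive p53, and loading by protein amount allows for the lower cell yield.

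The usual procedure follows directly.

1. Induce deletion, allow several days for existing TRF2 to turn over, and confirm efficient recombination by PCR.
2. Lyse deleted and undeleted cells in the same way and load equal amounts of protein.
3. Record the total protein stain, probe with the antibody, and take an unsaturated exposure.
4. Normalize the candidate band to total protein and calculate R. Disappearance or near disappearance supports its identity as TRF2, whereas an unchanged band indicates cross-reaction.

The comparison is sufficient for this purpose. Run the blot as planned, without adding p53 target measurements.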